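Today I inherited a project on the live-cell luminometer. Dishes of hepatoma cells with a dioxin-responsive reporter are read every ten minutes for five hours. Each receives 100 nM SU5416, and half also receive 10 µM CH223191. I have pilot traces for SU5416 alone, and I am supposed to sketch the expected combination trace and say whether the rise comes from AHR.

My instinct is to draw a flat line, given the hundredfold excess. But CH223191 is ligand-selective, and potent SU5416 largely escapes it in short hepatoma assays. Changing instruments won't alter that, so I'll draw the two traces close together. Overlap would still be compatible with AHR dependence, which I'll test by comparing AHR-deficient and receptor-restored cells. Labs disagree about this resistance, so I need to check it here. I'll titrate each compound against the other and include 1 nM TCDD dishes to show that the antagonist works.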